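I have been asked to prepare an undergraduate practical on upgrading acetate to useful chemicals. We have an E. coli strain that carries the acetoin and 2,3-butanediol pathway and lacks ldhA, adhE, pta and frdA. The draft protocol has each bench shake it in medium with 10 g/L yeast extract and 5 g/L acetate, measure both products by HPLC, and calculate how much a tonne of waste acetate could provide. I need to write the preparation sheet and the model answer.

The per-tonne figure only means something if acetate is responsible for the product. With this strain in that medium, nearly all of it comes from the yeast extract. The students would see dense cultures and clear peaks, and would see almost the same peaks if they forgot the acetate. I could have them subtract an acetate-free flask, which would fix the arithmetic, but they would be left with next to nothing to demonstrate. So the medium has to change.

My preparation sheet needs these steps.

1. Make a defined mineral medium without yeast extract. Add 0.88 g/L aspartate, which is 1.15 g/L of the monosodium salt monohydrate, once at the start. This strain will not grow on 5 g/L acetate without amino acid help. I must tell the technician that a half dose largely fails, as does swapping in succinate, malate or oxaloacetate.
2. Add, per litre, 4.5 mg thiamine hydrochloride, 7.5 mg nicotinic acid, 6.8 mg calcium pantothenate, 1.75 mg pyridoxine hydrochloride, 0.53 mg riboflavin, 0.075 mg biotin and 0.05 mg folic acid.
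3. Give each bench three flasks with 5 g/L acetate and three without, at the same starting pH.
4. Inoculate equally with washed cells, so that no rich broth carries over, and shake aerobically.
5. Measure acetoin, butanediol and acetate at the start and at harvest.

For the model answer, students add the two products together and subtract the mean of the acetate-free flasks. Those flasks still matter, because close to a third of the titer is background even in this medium. Dividing the net product by the acetate supplied gives the figure to scale up. I expect about 0.25 g/L net, or roughly 50 kg per tonne supplied, so our HPLC standards must cover low concentrations.

I will order the aspartate and vitamins and write the practical around six flasks of defined medium per bench.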